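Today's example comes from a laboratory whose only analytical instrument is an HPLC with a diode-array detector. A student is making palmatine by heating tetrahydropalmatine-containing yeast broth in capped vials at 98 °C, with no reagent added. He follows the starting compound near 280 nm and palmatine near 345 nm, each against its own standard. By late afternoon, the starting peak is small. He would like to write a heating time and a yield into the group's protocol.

Which peak should set his clock? It has to be palmatine. The starting peak shrinks as soon as molecules take their first oxidation step, whichever detector you use. Completing the oxidation takes far longer, so switching off at four hours can leave him with only about a quarter of what 36 hours would provide.

Have him fill replicate vials to the same level, keep one set unheated, and pull others at 4, 12, 24, 36 and 48 hours. His heating time is the point beyond which palmatine shows no gain larger than replicate scatter. Two injections an hour apart cannot establish that.

His yield is the molar increase in palmatine over the unheated set, divided by the initial molar concentration of tetrahydropalmatine. Without that subtraction, he credits the heat with product the culture already contained. He might get a third, or he might get 80%.

We infer that intermediates cause the delay, and he can check this without a mass spectrometer. If palmatine gained over a late interval exceeds substrate lost, some reservoir must be feeding it.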